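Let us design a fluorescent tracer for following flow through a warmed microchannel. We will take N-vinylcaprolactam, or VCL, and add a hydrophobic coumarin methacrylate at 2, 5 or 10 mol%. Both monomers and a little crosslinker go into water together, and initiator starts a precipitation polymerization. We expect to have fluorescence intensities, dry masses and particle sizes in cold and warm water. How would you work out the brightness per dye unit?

Most of you would count dye units from the recipe. Now consider short-spacer pyrazole methacrylamides. Polymerized with VCL in this way, they reach up to around twice their planned share, and at 15 mol% feed the extreme cases contain no VCL. It isn't established that our coumarin behaves likewise. If it does, we would undercount the dye and exaggerate its brightness. Seeing the particles shrink would not protect us, because partial enrichment leaves a thermal response.

We therefore count by proton NMR, using the 10 mol% preparation. Dialyze it, dry it, and weigh m grams into deuterated chloroform with a known amount of benzyl benzoate. Look for poly(VCL), then find a dye peak that stands alone. Its area per proton, divided by the standard's area per proton and multiplied by the standard's moles, gives dye moles n. Setting crosslinker aside, VCL contributes v = (m − nM)/139.2 moles, where M is the dye monomer's molar mass.

If n/(n + v) agrees with the feed, keep the recipe. If it does not, measure every preparation and divide fluorescence by the dye actually present.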